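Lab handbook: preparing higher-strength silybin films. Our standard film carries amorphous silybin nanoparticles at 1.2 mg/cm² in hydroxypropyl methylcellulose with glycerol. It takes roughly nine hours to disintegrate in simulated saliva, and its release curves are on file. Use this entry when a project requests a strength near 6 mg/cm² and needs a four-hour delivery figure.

A nine-hour gel gives dissolved silybin time to precipitate before escaping. The stronger film may therefore release fewer milligrams than our standard, so never quote the filed value as a minimum.

1. Run the requested, standard and one intermediate strength together. The evidence comes from another drug, so ours needs direct measurement.
2. Add low calibration standards and minimize dilution, because only a few percent may emerge.
3. Graph mass per area as well as percentage, because a falling percentage alone does not show whether delivery fell.
4. Check dose per volume against solubility, because saturated medium also flattens curves.
5. Assay the leftover gel and obtain its X-ray diffraction pattern, because precipitation is only the probable cause.
6. If delivery fell, switch to hydroxypropyl starch and confirm faster disintegration. This step matters most, because the drug then spends less time confined. Replacing glycerol or blending in a little alginate is unlikely to rescue the film.
7. Recheck content uniformity and stored samples, because heavily loaded starch films can be uneven and can crystallize.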